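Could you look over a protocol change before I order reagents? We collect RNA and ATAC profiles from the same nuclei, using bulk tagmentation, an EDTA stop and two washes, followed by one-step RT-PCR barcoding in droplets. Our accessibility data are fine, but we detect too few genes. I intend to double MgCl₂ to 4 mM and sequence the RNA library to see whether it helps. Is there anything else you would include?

Your reverse transcription shares a droplet with tagmented chromatin. Some Tn5 and free adapters probably persist despite your cleanup, so expect doubled magnesium to improve RNA while reducing the ATAC fraction of reads in peaks (FRiP).

Use 4 mM, but premix two additives at these droplet concentrations: 1 µM duplex decoy that your primers cannot amplify, to absorb Tn5, and 0.5 µM adapter-complementary oligonucleotide, blocked at its 3′ end. Sequence both libraries beside additive-free 2 and 4 mM controls. At equal depth, FRiP should resemble the former and RNA yield the latter.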